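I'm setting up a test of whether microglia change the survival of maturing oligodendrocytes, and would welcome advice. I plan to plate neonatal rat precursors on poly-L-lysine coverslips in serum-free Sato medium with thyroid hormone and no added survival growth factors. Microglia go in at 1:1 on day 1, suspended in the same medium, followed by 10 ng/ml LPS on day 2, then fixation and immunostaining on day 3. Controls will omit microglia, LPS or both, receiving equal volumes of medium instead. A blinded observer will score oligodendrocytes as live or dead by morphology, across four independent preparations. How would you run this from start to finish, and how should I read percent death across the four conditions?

In Sato medium without survival growth factors, precursors stop dividing and differentiate, helped by thyroid hormone, and a fraction die over the next few days. That baseline death lets you detect either protection or harm. LPS acts mainly through microglial TLR4, so your four conditions separate the effects of microglia from those of their activation.

Thyroid hormone can influence both maturation and survival, but it is present at the same concentration for the same time in every well, including in the microglial suspension. It cannot by itself create a difference between conditions, so leave it in.

On day 0, plate purified precursors at equal density, with about three coverslips per condition for each preparation. On day 1, add washed microglia at 1:1 or the same volume of medium. On day 2, add LPS or medium. After 24 hours, fix gently and stain with an oligodendrocyte marker such as O4 or galactocerebroside, isolectin B4 for microglia, and Hoechst.

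Have the observer score a few hundred oligodendrocytes per coverslip in systematically chosen fields. Live cells have intact processes and evenly stained nuclei, while dead ones have fragmented processes and condensed or broken nuclei. Record live cells per field and calculate percent death as dead divided by live plus dead. Average the coverslips within each preparation, then analyse microglia, LPS and their interaction, with preparation as a block and n equal to four.

Oligodendrocytes alone give your baseline, and LPS alone should be close to it. Lower death with unstimulated microglia, accompanied by more live cells, means that they support survival, while higher death means that they are harmful. Finally, compare the change LPS causes in co-culture with the change it causes in oligodendrocytes alone. A larger rise in co-culture means that activation makes microglia less supportive or more toxic, and a fall means that it makes them more protective.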